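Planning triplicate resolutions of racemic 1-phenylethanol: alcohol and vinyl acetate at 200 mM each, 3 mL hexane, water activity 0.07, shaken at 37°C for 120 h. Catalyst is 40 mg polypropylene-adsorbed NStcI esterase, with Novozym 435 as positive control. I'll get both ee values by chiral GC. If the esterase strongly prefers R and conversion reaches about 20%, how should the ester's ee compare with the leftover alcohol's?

Consider what an alcohol molecule meets over those five days. It tumbles in warm, nearly dry hexane, repeatedly colliding with vinyl acetate. Uncatalysed acetylation would give racemic ester, but a secondary alcohol is a poor nucleophile here, and there is no added base or strong acid to help it. To drag the ester's ee down to 90%, that route would have to consume about 2% of the starting alcohol. I'd expect far less, as a support-only blank should confirm.

Once acetylated, an R molecule could return to the enzyme and be cleaved. However, the released vinyl alcohol becomes acetaldehyde, water is scarce and plenty of donor remains, so reversal should be minor at 20% conversion. Meanwhile, S molecules mostly just wait, with nothing present that would readily racemise them.

Your ester should therefore have a much higher ee than the leftover alcohol. Starting with 50 R and 50 S, converting 20 R leaves 30 R and 50 S, which is only 25% ee. Mass balance gives alcohol ee = ester ee × c/(1 − c), where c is conversion. Expect roughly 95 to 99% ee for the R acetate and 24 to 25% for the S alcohol, a fourfold difference.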